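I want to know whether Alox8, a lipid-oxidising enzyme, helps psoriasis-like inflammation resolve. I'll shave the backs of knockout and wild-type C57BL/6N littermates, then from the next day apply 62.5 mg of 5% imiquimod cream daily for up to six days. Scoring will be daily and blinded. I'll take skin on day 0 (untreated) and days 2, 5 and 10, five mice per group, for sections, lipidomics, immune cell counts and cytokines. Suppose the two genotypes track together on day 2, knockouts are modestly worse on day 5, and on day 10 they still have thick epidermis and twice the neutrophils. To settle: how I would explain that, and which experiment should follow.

I first wonder whether altered lipids let more imiquimod into knockout skin. Shaving abrades the surface, and the cream's isostearic acid both aids penetration and irritates, so a fragile barrier could matter. But a delivery difference large enough to explain day 10 should also give earlier, stronger inflammation. Matching responses on day 2, before the response is near its ceiling, argue against both that and unequal sensitivity to shaving or vehicle.

I also ask whether knockouts simply have further to recover, since dosing continues beyond the day 5 sample. That could contribute, but a modest gap followed by doubled neutrophils and persistent thickening after withdrawal fits slower recovery better. The daily scores will show whether the peaks were similar and the declines differed.

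My working explanation would be that Alox8 helps restrain and resolve the inflammation, probably through lipid products that limit neutrophil recruitment or promote clearance. I would use the lipidomics to choose a depleted product, with 8-HETE the obvious candidate, then give it or vehicle to both genotypes starting only after the last imiquimod dose. Sampling at withdrawal and on days 8, 10 and 14 would test whether replacement restores the knockouts' recovery rate, with imiquimod dosing already finished.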